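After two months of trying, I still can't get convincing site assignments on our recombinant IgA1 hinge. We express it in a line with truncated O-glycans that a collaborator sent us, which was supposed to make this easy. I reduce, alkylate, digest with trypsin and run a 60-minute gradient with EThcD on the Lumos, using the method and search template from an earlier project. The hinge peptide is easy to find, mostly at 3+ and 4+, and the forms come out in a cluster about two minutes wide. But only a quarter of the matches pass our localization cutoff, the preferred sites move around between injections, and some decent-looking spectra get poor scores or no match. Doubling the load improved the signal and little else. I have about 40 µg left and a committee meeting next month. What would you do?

My best bet is that you are fragmenting mixtures of positional isomers, with too little charge for good ETD. Truncating the glycans still leaves three to six of them distributed over nine candidate sites. Those isomers coelute, so each scan can favor different sites, and extra load cannot help. The inherited template may also explain the unmatched spectra.

Start with the existing data. Search a small database in O-Pair, allowing at least six glycans per peptide, since templates often stop at two or three. Include Tn, sialyl-Tn, core 1 and precursor isotope errors. Oxonium ions at m/z 274 and 292 reveal sialylation, while 366 suggests incomplete truncation. Then inspect one abundant composition across its peak. The same c or z ion appearing with different glycan counts indicates isomers, whereas dominant charge-reduced precursors with few fragments indicate poor ETD.

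Also ask your collaborator which gene was disrupted. A COSMC knockout removes only the chaperone for the synthase C1GALT1, so a little core 1 may remain even if peanut agglutinin binding is negative. This may not hold in every line, so check the unmatched spectra for precursors 162.053 Da above an all-Tn form, together with the 366 ion.

Next, spend about 5 µg on the method. Target the main compositions at 4+ and above, using calibrated charge-dependent reaction times, 20 to 25% supplemental activation, about 250 ms injection time and a fragment range reaching m/z 3000 to 4000. Flatten the gradient to about 0.1 to 0.2% B per minute around the cluster.

The biggest gain will probably come from shortening the 38-residue tryptic peptide. Try IMPa after trypsin on 5 µg, with a semispecific search. It accepts Tn and cuts just before glycosylated residues, so the cleavage itself is site evidence, although crowded sites may resist. OpeRATOR is better only if you find mostly core 1, because it cuts Tn poorly. If IMPa fails, try a short proteinase K time course. Rehearse on a synthetic Tn hinge peptide if you can, and keep 20 µg for replicates.

For the committee, show the composition distribution, the sites supported by flanking fragments across injections, and the rest as glycan counts within a region. That is a defensible result for this hinge even if the isomers never separate.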